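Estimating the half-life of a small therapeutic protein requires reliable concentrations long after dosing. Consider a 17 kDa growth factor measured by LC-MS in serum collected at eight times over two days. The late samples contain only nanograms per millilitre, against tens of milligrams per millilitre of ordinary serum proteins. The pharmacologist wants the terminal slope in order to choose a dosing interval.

The slope depends on removing albumin without losing the drug. Combine one volume of serum, one of pure water and three of acetonitrile, then sonicate, centrifuge and keep the supernatant. Buffered urea with 50% solvent seems safer but can leave late points undetectable. Albumin needs about 60% to precipitate, salt brings small proteins down at lower percentages, and urea may keep albumin soluble. Acetonitrile itself provides partial denaturation. Because the supporting evidence is limited, confirm recovery by spiking intact drug before and after precipitation.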